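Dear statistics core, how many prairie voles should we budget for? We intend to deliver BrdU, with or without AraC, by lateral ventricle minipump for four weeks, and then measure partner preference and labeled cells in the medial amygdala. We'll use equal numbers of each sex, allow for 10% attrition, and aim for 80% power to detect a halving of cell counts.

Before calculating, we need to question the halving, which presumes that drugs released centrally arrive at a lateral structure. Where a substance is removed as it moves through tissue, its effect can dwindle to nothing with distance. Replication cannot recover an effect that was never produced. In your design, poor BrdU arrival would push control counts toward zero, and poor AraC arrival would erase the group difference. You could spend a large cohort and wrongly decide that new cells are irrelevant to bonding.

In rats, four weeks of these ventricular drugs affects mainly progenitors near the ventricles, with no apparent labeling or suppression in the medial amygdala. They are probably cleared too soon. That gives us reason to suspect the same in voles, but no distance cutoff to apply.

Please budget for a pilot first. Give both groups daily intraperitoneal BrdU, at a dose checked for tolerability in voles, and put only AraC or vehicle in the pumps. For the amygdala and a periventricular control region, calculate knockdown as 1 − (mean AraC count ÷ mean vehicle count). If both show knockdown, send us the amygdala means and variances and we'll size the study. If only the control region does, revise the delivery before buying more animals.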